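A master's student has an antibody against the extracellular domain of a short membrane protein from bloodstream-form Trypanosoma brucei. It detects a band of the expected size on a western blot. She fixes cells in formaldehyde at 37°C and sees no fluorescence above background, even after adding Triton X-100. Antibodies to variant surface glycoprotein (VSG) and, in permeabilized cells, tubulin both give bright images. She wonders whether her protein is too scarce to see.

**1. How can a protein be present yet give a blank image?**

Short surface proteins sit among taller VSG molecules. At 37°C, formaldehyde probably links the mobile VSG into a cover that excludes antibodies. Cold fixation seems to preserve gaps. Her blank slide therefore does not establish scarcity.

**2. Why are the detergent and controls no reassurance?**

Triton extracts lipid and leaves cross-linked protein standing. VSG and permeabilized tubulin stain after either warm or cold fixation. She needs a control that is itself shielded, such as the invariant surface glycoprotein ISG-70.

**3. What should she do next?**

She should cool the cells before any fixative touches them. She dilutes them with five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose), pellets at 4°C, washes and resuspends cold. An equal volume of ice-cold 6% paraformaldehyde then goes in for 10 minutes at 0°C. Because the effect is documented for few proteins, she should image warm-fixed cells alongside at identical settings. Detergent-free staining found only after cold fixation would suggest a coat-shielded external epitope.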